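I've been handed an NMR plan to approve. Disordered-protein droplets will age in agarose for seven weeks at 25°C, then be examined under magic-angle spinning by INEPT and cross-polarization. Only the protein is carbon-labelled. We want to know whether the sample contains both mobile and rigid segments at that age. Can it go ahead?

These intensities reflect behaviour as well as abundance, and such scores can scramble comparisons. A bacterial colony can have the widest surfactant halo without the most active extract, probably because its product travels farther.

Likewise, droplets can acquire solid within hours, yet INEPT can keep strengthening and narrowing after cross-polarization levels out, probably from quicker tumbling of the liquid protein. Results elsewhere conflict, so for kinetics I'd check this and expect two independent curves.

But that only misleads someone inferring how much, and we are asking whether. Faster tumbling can amplify a mobile signal only if mobile segments exist. I'll approve the plan unchanged, and answer yes if both spectra show clear protein peaks.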